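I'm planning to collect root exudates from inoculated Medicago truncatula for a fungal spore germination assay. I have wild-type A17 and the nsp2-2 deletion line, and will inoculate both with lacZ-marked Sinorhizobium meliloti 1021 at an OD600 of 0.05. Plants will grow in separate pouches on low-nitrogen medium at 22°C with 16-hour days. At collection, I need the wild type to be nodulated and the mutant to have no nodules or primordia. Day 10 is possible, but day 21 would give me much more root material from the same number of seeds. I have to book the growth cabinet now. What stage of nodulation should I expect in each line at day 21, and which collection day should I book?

A17 inoculated with strain 1021 on low nitrogen normally forms primordia within the first week and visible nodules during the second. By day 21 at 22°C, I would expect several nodules on most plants, with the older ones elongating and perhaps pale pink. This pairing fixes nitrogen rather poorly, so some may stay small and white, but the requirement is only that the plants be nodulated.

That favors the later harvest, with its extra root material. If day 21 were to spoil the comparison, the most direct cause would be a mutant that was merely delayed and had begun making primordia in the third week. A weak allele could behave that way. However, nsp2-2 is a deletion in a transcriptional regulator required for Nod factor signaling to initiate infection and cortical divisions. Calcium spiking and some root hair deformation can persist, but another eleven days will not supply the missing function. I see little reason to harvest early to outrun leakiness.

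Emerging lateral roots could be mistaken for primordia, and surface bacteria will stain blue, but neither indicates nodulation. Lateral roots can be recognized by their pointed shape and central vasculature. Movement of bacteria between pouches is also unimportant, since both lines receive the same strain.

The more credible cost of waiting is nutritional. The mutant will probably be more nitrogen starved by three weeks, which could alter its exudates. That belongs in the interpretation, but it is partly inherent in comparing plants with and without nodules, and modest fixation by 1021 should limit the gap. Day 10 would reduce it at the price of less material and a wild type that might be only patchily nodulated.

I would book day 21, expecting young to mature nodules on A17 and neither nodules nor primordia on nsp2-2. After collecting the exudates, I would weigh the roots so that doses can be matched to root mass, then inspect an X-gal-stained subset under the microscope. I am very confident about the mutant, and fairly confident that nearly all the wild-type plants will be nodulated.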